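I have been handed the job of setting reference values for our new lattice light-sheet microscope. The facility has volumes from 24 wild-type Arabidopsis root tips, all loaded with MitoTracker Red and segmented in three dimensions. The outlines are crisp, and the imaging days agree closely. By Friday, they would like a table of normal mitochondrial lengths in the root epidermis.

What would make these lengths normal? I would need to know that loading left them unchanged, yet every root was loaded. MitoTracker Red can make Arabidopsis mitochondria look longer than protein markers do. If the organelles really lengthen, better optics will just record that faithfully, day after day.

So my table has to come from unstained plants stably expressing matrix GFP, with an outer membrane line as a check on GFP itself.

Can I rescue the existing volumes? The evidence is too sparse to supply a correction factor, so I must test our loading protocol. I'll give reporter seedlings either dye or solvent, keeping incubation, rinses, mounting time, lighting and cell layer alike. I'll segment GFP identically in both, take a median length per seedling, and average those by group. Percentage bias is 100 × (stained / mock − 1), and resampling seedlings will give me its confidence interval.

Unless that interval rules out errors our users would care about, Friday's file gets labeled "stained mitochondria, may overestimate native length."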